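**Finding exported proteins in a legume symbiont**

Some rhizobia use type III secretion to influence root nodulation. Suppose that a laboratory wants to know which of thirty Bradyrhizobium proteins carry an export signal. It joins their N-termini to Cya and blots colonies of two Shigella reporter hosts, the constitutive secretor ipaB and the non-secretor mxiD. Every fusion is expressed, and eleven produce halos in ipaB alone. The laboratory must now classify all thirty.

The natural first move is to count eleven positives and nineteen negatives. Only the positives are justified, because colony blots can miss a substantial share of secreted fusions. The share for rhizobial proteins is uncertain, and only retesting all nineteen will reveal it here.

Grow both hosts to exponential phase in liquid, separate cells from medium, and concentrate the medium about 25-fold relative to the cells. Immunoblot for Cya. For each construct, verify that cAMP receptor protein remains in the pellet, excluding lysis, and that IpaD enters the ipaB supernatant, confirming secretion.

Concentration can make a negligible release visible, so each band must be weighed against expression:

Secreted fraction = (S/c)/(S/c + P)

S and P are unsaturated supernatant and pellet intensities, and c is the culture volume represented in the supernatant lane divided by that in the pellet lane. Known secreted and non-secreted fusions provide the scale, since no threshold has been validated.

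A clear share released only by ipaB indicates a signal. Absence, or a trace despite very high expression, is scored "no signal". Failed controls or release by mxiD leave the candidate unresolved.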